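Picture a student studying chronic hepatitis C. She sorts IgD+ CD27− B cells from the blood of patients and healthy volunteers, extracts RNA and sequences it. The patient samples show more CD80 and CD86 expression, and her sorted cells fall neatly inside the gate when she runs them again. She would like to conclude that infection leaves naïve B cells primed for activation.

What else expresses those genes? Memory cells do, and disease can change how many slip into that gate. Her second run asked the same antibodies the same question, so it cannot settle what the cells are.

How large might the problem be? Think of up to about one cell in three for gates drawn on CITE-seq data, but perhaps one in twenty for healthy fluorescence sorts. The evidence is sparse, laboratories differ, and we cannot explain the gap. You have to examine your own tubes.

She should reconstruct each donor's receptors from her reads, align them to germline and count mutations per sequence. Unmutated IgM or IgD supports naïve identity. Heavy mutation suggests memory even without switching, while a stray mutation proves little. Next, she compares contamination across groups. If it differs, she tests whether her result survives adjustment, or verifies it in single cells.

Should she simply add CD20, CD21 and CD24 gates? Only after finding contamination. They sacrifice cells, have only computational support and leave the disease confounding in place.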